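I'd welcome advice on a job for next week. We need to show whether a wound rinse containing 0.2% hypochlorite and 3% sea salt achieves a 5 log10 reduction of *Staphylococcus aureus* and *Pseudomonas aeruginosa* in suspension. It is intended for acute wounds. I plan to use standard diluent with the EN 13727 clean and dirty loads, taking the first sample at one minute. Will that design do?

Keep the standard loads. They mislead for hypochlorite labelled below 0.08%, where the clean load overstates killing in acute exudate, the dirty load understates it, and peptone plus low albumin is the better substitute. Your rinse contains 0.2% with sea salt, and it exceeds 5 log10 within a minute under both loads and in equally diluted exudate.

Mix one volume of suspension with one of load, either 0.3% albumin or 3% albumin plus 3% erythrocytes. Wait two minutes, add eight volumes of rinse, then neutralize and count on your planned schedule.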